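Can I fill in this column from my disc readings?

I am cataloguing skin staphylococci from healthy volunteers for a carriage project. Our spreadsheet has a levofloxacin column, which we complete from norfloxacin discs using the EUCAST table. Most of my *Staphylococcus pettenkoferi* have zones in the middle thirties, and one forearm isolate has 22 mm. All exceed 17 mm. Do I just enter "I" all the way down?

Entering "I" throughout could record a resistant isolate as treatable and understate carriage of resistance. This species typically gives around 36 mm, so even levofloxacin-resistant isolates can clear 17 mm easily.

Leave the forearm isolate's cell pending and measure its levofloxacin minimum inhibitory concentration, scoring above 1 mg/L as resistant (EUCAST version 15). Do likewise for anything under roughly 30 mm. That trigger rests on little evidence, so test some large-zone isolates too and see where the results separate. The small zone alone does not establish resistance.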